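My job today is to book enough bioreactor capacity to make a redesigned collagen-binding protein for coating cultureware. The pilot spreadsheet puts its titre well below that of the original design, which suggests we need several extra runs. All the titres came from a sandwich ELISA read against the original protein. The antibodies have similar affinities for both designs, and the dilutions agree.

I cannot book from these titres yet. A sandwich can misread a variant about fourfold despite matching affinities and linear dilutions, possibly because capture alters the detector's site. Whether ours does needs testing.

I will purify both designs from the pilot process, quantify them by A280, and run both curves together in blank medium. Then I will read the redesign against itself. If r, its apparent concentration on the original curve divided by its known concentration, is constant across dilutions, the old titres become reading / r. Only verified titres will set the number of runs.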